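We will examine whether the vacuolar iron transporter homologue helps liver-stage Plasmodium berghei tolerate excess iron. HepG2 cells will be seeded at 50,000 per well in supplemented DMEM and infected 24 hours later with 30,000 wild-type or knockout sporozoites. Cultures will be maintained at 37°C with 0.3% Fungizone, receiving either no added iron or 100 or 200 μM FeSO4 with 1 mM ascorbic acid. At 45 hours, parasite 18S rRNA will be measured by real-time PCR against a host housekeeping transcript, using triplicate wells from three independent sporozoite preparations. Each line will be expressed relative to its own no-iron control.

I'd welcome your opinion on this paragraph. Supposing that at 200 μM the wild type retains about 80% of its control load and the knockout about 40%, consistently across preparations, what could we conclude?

Expressing each line against its own control removes differences in sporozoite infectivity and baseline growth, so the question is whether anything else in the treatment affects the two lines unequally.

Host toxicity is the first candidate. Iron with ascorbate can stress HepG2 cells and shift the housekeeping signal, but both lines grow in the same cells, and that signal comes overwhelmingly from uninfected ones. These effects should therefore largely cancel. General toxicity could explain the wild type's 20% loss, but to explain the knockout's 60% loss it would have to be consistently much worse in those wells, which is unlikely with comparably prepared inocula.

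The second is that, as written, your no-iron control may also lack ascorbate. At 1 mM, ascorbate can generate peroxide in medium, and this would not cancel if the knockout were more sensitive to oxidants. To overturn your interpretation, though, it would have to halve the knockout's relative load for reasons unrelated to iron handling. HepG2 cells clear peroxide efficiently, and the most plausible reason for this mutant to be oxidant-sensitive is itself an excess of unsequestered iron. I would still specify 1 mM ascorbate in the no-iron wells, so that added iron is the only variable.

Your result would show that the knockout retains half as much of its load as the wild type under iron loading, supporting the conclusion that the transporter helps liver stages tolerate excess iron. An intermediate gap at 100 μM would strengthen that, and complementation or an independent clone would tie it firmly to the gene. It would not demonstrate sequestration directly, and 18S rRNA cannot distinguish fewer parasites from smaller ones, so I would follow with microscopy of parasite number and size, counting host nuclei alongside. In the paragraph, also state when iron is added, ideally about two hours after infection so that invasion is unaffected.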